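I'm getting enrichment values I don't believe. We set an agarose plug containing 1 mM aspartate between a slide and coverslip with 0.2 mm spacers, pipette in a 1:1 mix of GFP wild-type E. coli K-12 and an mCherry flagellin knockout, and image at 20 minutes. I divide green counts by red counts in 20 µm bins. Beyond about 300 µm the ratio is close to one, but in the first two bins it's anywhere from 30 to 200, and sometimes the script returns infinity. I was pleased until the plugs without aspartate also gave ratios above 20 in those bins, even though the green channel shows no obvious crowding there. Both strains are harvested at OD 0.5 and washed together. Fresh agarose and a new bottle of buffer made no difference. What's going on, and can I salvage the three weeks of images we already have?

Your ratio is most likely blowing up because there are almost no red cells beside the plug. Filling can leave a thin layer of cell-free liquid against the gel, which swimmers cross in seconds and nonmotile cells barely enter. That would explain the infinities, the high blanks and the lack of green crowding. The images are probably salvageable, because the green channel holds the measurement you need.

1. Plot raw green and red counts separately against distance for a few aspartate and blank plugs. I expect red to collapse near the edge in both.
2. Overlay the detections on those images. If red cells are visible but uncounted, use local background subtraction and adjust the threshold. Check that your first bin excludes the gel, too.
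3. Drop red as the denominator. Divide green counts by each bin's liquid area, then by the green density in the most distant region of the same slide, where the profile is flat.
4. Pool a fixed band, say the first 200 µm, into one enrichment value per slide. Check the profiles first, since the peak can sit away from the edge.
5. Compare aspartate with blank plugs from the same day, treating independent cultures as replicates. The excess over the blank is your evidence for attraction, and it will probably be far smaller than your current values.

Don't add pseudocounts or discard the infinite bins, as both leave the bias in place. Days without blanks can be compared with the pooled blanks if those are consistent, but flag them as weaker evidence.

For future runs, use an mCherry cheY deletion, which swims but cannot follow gradients. Keep the blanks, because smooth swimmers hug surfaces more than wild type does, and image at a fixed height. If the green profiles match with and without aspartate, check motility and try cells grown in tryptone broth at 30°C, imaged at 5, 10 and 20 minutes.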